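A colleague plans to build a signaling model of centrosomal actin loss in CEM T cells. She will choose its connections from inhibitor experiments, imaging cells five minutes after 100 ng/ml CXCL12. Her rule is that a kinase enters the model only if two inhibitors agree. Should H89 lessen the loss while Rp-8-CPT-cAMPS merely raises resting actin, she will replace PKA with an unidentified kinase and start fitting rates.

That rule would discard PKA too soon. In CEM cells, Rp-8-CPT-cAMPS misses the actin response at 100 ng/ml CXCL12 but partly counters it at 25 ng/ml. She should keep the antagonist at 200 µM for 30 minutes and compare it with vehicle at 0, 25 and 100 ng/ml. Because the drug lifts resting actin, each five-minute loss must be measured from that treatment's own unstimulated level. A smaller loss, alongside a clear vehicle response, counts as inhibition. She should retain PKA and run this comparison before fitting anything.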